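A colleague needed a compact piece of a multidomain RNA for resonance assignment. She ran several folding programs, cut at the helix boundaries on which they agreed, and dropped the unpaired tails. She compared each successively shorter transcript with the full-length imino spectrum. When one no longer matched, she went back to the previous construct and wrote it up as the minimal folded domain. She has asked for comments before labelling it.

The claim of minimality is premature. Folding can fail at one length and recover at a shorter one, probably because mispairing leftovers are removed. The discarded tails also need testing, since one terminal nucleotide can matter even when every program draws it unpaired.

She should record imino spectra across a 10-nt deletion ladder, including asymmetric cuts beyond the failed construct. Between neighbours whose spectra differ, even two failures, she should move one end a nucleotide at a time. The fragment to label is the shortest retaining all core peaks without new ones, confirmed by NOESY.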